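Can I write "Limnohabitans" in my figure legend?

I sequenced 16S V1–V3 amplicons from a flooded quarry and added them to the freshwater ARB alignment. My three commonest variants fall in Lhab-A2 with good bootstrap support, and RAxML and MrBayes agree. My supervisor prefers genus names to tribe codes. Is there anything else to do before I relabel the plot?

Genera of freshwater Comamonadaceae are separated by very few 16S positions, so minor alignment errors can determine the branching. Your two programs and all their replicates used one alignment, and their agreement cannot vouch for it. Moreover, Lhab-A2 apparently covers two lineages, one within *Limnohabitans* and one near *Polaromonas*.

Export a broad selection of references from that tribe and other candidates. Add almost complete sequences from cultured representatives of each nearby genus, not forgetting *Polaromonas*, *Rhodoferax* and *Curvibacter* alongside *Limnohabitans*. Most importantly, discard the gaps and let MAFFT realign the lot with your variants.

Rerun both programs with long references, then with everything clipped to V1–V3, and compare with your present trees. See whether Lhab-A2 divides and which side consistently takes your variants. If your reads reach the R-BT065 and Rho-BAL47 probe sites, expect both targets on the *Limnohabitans* side and neither on the other.

Change the legend if support survives trimming and the available signatures fit. Otherwise, write "Comamonadaceae, Lhab-A2". The label's error rate is unknown, so check all three variants individually.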